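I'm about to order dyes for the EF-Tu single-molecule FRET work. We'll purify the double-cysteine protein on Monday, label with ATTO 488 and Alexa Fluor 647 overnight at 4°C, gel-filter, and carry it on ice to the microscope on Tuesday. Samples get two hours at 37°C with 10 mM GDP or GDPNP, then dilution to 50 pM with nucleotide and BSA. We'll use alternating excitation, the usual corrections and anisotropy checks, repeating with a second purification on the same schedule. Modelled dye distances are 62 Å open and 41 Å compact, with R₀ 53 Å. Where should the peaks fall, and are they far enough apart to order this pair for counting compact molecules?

With R₀ at 53 Å, your 62 Å distance gives an efficiency of about 0.28, and 41 Å gives about 0.82. Linker motion may draw those together somewhat, but with fifty photons per burst, shot noise is only around 0.06, so there is plenty of room. Random labelling produces molecules with two donors or two acceptors, which alternating excitation sorts out. The two dye arrangements could behave differently if one site is sticky, but your anisotropy checks address that. Nor does the schedule trouble me, since a night in the cold is ordinary handling for EF-Tu in its usual magnesium and GDP buffer.

What I am less sure of is that the tube labelled GDPNP will contain GDPNP-bound protein. Two hours at 37°C should allow exchange, and a 10 mM pool swamps the GDP carried over from purification. But that pool is not a single substance. Commercial GDPNP can contain diphosphate impurities, including GDP, and bacterial EF-Tu binds GDP roughly a hundred times more tightly than GTP, with the analogue generally weaker still. Even one percent GDP could therefore occupy half the protein or more. Adding more of the stock or diluting it leaves that ratio unchanged, and a second purification would reproduce the problem faithfully.

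The risk is a large peak near 0.28 that you read as EF-Tu staying open with GDPNP, when those molecules actually hold GDP. It might really stay open, since the analogue need not reproduce GTP's effect and a crystal conformation need not dominate in solution. You could only argue that with clean nucleotide, however. Impurity would change the peak areas, which are your count, while leaving their separation intact.

So order the pair, expecting peaks near 0.28 and 0.82. Before Tuesday, run the GDPNP by anion-exchange HPLC, including an aliquot given your two-hour incubation. If GDP is well below a tenth of a percent, use the stock as it is. Otherwise, repurify it and use fresh aliquots for both incubation and dilution.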